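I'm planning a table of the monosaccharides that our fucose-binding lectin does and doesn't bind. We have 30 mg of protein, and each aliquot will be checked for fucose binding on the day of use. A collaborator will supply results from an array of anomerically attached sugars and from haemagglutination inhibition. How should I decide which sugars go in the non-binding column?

The usual worry with negatives is dead protein, but your daily check covers that.

I'd be more concerned that both sources of evidence could overlook the same thing. When methods have a gap in common, the second repeats the first one's mistake while making it look more certain. In Giardia typing, two PCR assays can agree on one parasite type and both miss another in the sample, probably because they have similar amplification preferences.

Your array cannot see a pocket that needs the anomeric hydroxyl free. Your inhibition assay does use free sugar, but sees only the sites that grip red cells. A separate site that buries that hydroxyl is missed twice, and its ligand would land in the wrong column.

Nobody knows how common this is, but such a sugar can bind as tightly as fucose, so fill that column from direct measurements in solution. Use isothermal titration calorimetry with about 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer. Include fucose, subtract the heats of injecting sugar into buffer, and confirm flat traces at a second temperature, since binding sometimes produces little heat. For any sugar that you don't titrate, write that the immobilised glycoside did not bind, the free sugar competed poorly, and its affinity is undetermined.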